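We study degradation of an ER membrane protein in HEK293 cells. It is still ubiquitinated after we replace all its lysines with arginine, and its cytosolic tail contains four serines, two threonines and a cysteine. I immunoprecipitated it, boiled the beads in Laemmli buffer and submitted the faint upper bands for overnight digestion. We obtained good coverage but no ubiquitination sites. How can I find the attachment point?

Your ubiquitin may be attached through an ester or thioester. Both can survive a gel workflow well enough for identification when plentiful, but faint bands leave little margin. Heat and long alkaline digestion can remove ubiquitin, and the thiol in Laemmli buffer cleaves thioesters.

1. Prepare positive controls. Incubate a wild-type E2 and its catalytic cysteine-to-serine mutant separately with E1, ubiquitin and magnesium ATP at pH 7.5 and 37 °C for 30 minutes. Make ATP-free versions too.
2. Elute fresh substrate in SDS at room temperature. Exclude DTT and mercaptoethanol throughout, using TCEP if reduction is needed. Leave out iodoacetamide, because two adducts weigh the same as diglycine. Experience with boiling varies, so compare heated and unheated controls on a gel.
3. Cut out the stained conjugates. Digest controls and substrate identically, overnight with trypsin in 50 mM ammonium bicarbonate, then extract with 50% acetonitrile and 5% formic acid.
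4. Allow a variable 114.0429 Da on lysine, cysteine, serine and threonine. For an unmodified peptide of mass M, target m/z = (M + 114.0429 + 1.00728z)/z. Include z = 3 and 4, as the remnant adds an amine.
5. Accept only accurate precursors with fragments that distinguish adjacent candidate residues. The control sites must disappear without ATP.
6. If the controls fail, fix the preparation. If only your substrate fails, lability is still possible. Consider Arg-C Ultra plus Lys-C for 3 hours at pH 5 and 37 °C. This helps preserve ADP-ribose esters but is untested for diglycine, so compare both digests on the controls.

Survival has been shown only for abundant purified enzyme, with unknown recovery. A blank result therefore cannot exclude a cellular site. Ubiquitin might also be spread thinly across the tail, sit on a poorly detected or additionally modified peptide, or use another linkage, such as the amino terminus.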